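Whatever I wrongly hold fixed in a model, the adjustable parts will pay for. Today's reading gave me two examples.

Some molecular energy models set the energy of lone atoms from the training average. That makes free atoms as stable as the molecule. Test errors look fine, yet unsampled barriers can become dips, probably because the fitted interactions lack a deep binding well.

Pollution models divide airborne carbon among listed sources. Leave out gas combustion and garbage burning can grow with hardly any change in fit, probably by inheriting shared chemical markers. In both cases, a good score hides a bad premise.

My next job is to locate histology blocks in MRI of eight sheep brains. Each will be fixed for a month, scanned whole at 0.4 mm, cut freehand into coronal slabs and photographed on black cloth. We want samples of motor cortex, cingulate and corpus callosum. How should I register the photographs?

My premise would be that one cut means one smooth surface in the scan. That corresponds to the fixed atom energy or source list, and the in-plane warp is what would compensate. Human hemispheres probably slide front to back during cutting, as the fissure opens or closes. If sheep hemispheres do too, I would stretch anatomy from the wrong depth into a plausible match and misplace the midline blocks. That is only a suspicion, so I'll compare bilateral and separate fits against independent landmarks in the first brain.

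The two sides need their own depths. I'll register each photograph twice, once per 3D hemisphere mask, through rigid, affine and in-plane stages. Then I'll optimize in-plane and through-plane displacements together at about 32 control points. Human slabs can need about 6.5 mm through-plane, so I won't assume 3 mm is enough. Finally, I'll blend the two mappings and inspect the callosum.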